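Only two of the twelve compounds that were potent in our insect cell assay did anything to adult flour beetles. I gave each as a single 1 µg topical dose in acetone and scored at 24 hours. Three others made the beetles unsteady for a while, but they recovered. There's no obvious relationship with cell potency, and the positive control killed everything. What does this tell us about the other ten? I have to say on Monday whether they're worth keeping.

Keep them for one more round, especially the three that caused unsteadiness. One dose at one time cannot separate poor activity from poor delivery, and cell potency often fails to predict topical results. Your positive control shows only that the method works for that compound.

- The three with transient symptoms probably reached a target and were then metabolised or excreted, provided acetone controls stayed steady. Retest an hour or two after a sublethal dose of piperonyl butoxide. Increased kill would suggest oxidative detoxification.

- The seven without symptoms may penetrate poorly or be cleared too quickly. Even fully dissolved, a lipophilic compound can appear inactive without surfactant, probably through poor spreading or uptake. Adding one may not help with acetone on beetles, so compare 1 µg with and without 0.01% Tween-80 before raising the dose. Look for crystals on the cuticle, and compare injection with topical dosing. Activity only by injection points to penetration. Treated flour discs are a fallback if injection is impractical.

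- Any of the ten could need more dose or time. Try 1, 3 and 10 µg, solubility permitting, on about thirty beetles each, scoring at 1, 4 and 24 hours and daily for a week. Use larvae if the target is developmental.

Include solvent, solvent plus surfactant, synergist-only and injection controls as appropriate.

On Monday, I would report two confirmed hits, three promising leads and seven unresolved, and ask for two weeks. Drop those still inactive when injected with synergist, since their cell activity may reflect general cytotoxicity or a species difference.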